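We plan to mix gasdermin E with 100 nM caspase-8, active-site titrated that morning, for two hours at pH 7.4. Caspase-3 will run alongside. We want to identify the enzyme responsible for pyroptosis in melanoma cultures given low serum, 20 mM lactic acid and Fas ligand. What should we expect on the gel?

Many would fear a dead enzyme stock, but your titration covers that. Look instead at the single condition both competitors must work in. Whichever is further from its own best range gets undersold. Plant scientists meet this when a wall-digesting enzyme that rapidly softens leaves in acid seems almost inert in neutral buffer.

Here caspase-8 is the one handicapped. Expect a faint fragment beside caspase-3's strong one, inviting you to credit caspase-3 in cultures that may be far more acidic than your tubes.

At pH 6.5, caspase-8 cuts gasdermin E markedly better, and in acidified cells it seems to manage without caspase-3. The evidence is limited and the mechanism unknown. Run both enzymes at pH 7.4, 7.0 and 6.5 with enzyme-free controls, and measure intracellular pH under your treatment. Then knock down each caspase separately, because both cut at Asp270 and leave identical fragments.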